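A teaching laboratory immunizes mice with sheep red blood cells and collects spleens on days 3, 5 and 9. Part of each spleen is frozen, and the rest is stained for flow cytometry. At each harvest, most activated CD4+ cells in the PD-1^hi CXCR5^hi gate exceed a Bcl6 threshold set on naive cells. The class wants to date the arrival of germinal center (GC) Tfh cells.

Start with what makes up the Bcl6 signal. Naive cells give a baseline mean fluorescence, N. Priming by dendritic cells adds an amount P, so PD-1+ CXCR5+ intermediate cells read I = N + P. Further differentiation, which requires B cells, adds G, so the high gate reads H = N + P + G.

Cells can reach that gate before any GC forms, while G is still near zero. Since P alone can carry them over the threshold, percent positive barely responds to G and dates GC-Tfh cells too early.

To expose G, subtract the baseline and divide:

(H − N) / (I − N) = 1 + G/P.

This ratio should sit near 1 before GCs and climb well above it as they mature. Calculate it with unchanged gates, and show the raw intensities because P can vary. Then count GC B cells and examine sections for GL7+ IgD-negative patches. The arrival date is the earliest harvest with both a clearly raised ratio and GCs.

This reasoning comes from influenza-draining nodes, and evidence elsewhere is mixed. Test whether the ratio follows GC development in these spleens, whose timing may differ.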